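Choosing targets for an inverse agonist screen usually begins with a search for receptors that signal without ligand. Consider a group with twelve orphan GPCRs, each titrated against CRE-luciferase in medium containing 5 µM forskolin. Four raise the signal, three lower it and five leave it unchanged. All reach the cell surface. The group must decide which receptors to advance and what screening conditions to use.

The five unchanged receptors cannot yet be discarded. A receptor that activates Gs and Gi together may produce no net signal at any expression level. An inverse agonist that silenced both activities would also look inert under that condition, so the error affects both target selection and screening.

Calibrate forskolin in the screening line, then titrate each receptor at zero, submaximal and high concentrations, beginning with 0, 5 and 50 µM. Express luminescence as a ratio to equally treated empty vector at constant total DNA. Weak background stimulation favors Gs detection, whereas strong stimulation favors Gi.

Next, isolate the pathways. Pertussis toxin uncouples Gi/o and can uncover stimulation. Gαs/olf knockout can uncover suppression, although a receptor-uncoupled, truncated Gαs may be needed to restore the forskolin response. Include known constitutive receptors for each pathway, and confirm assignments by G-protein dissociation BRET.

Advance receptors with confirmed activity, and screen where one pathway dominates. An inverse agonist should then move the signal toward the vector value. Uncovered signals may be modest, and their frequency is unknown, so measure the assay window before committing a library.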